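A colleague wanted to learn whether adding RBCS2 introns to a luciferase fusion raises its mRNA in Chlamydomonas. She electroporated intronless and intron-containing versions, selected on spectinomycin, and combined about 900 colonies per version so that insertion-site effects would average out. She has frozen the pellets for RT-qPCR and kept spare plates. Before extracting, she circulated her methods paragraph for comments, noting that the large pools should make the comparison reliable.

The missing measurement is the share of colonies that express the fusion. It can be as high as about 80% or lower than 5%, and a silent majority is common. Large pools average over insertion sites, but they cannot lift a diluted transcript above background. She could therefore see a clear intron benefit in luciferase and none in RNA.

She should return to the spare plates and grow about 160 randomly chosen colonies of each version. After three days, she should rank them by luminescence, minus the parental reading and divided by chlorophyll fluorescence. If both sets are largely positive, her pellets should serve. If positives are sparse, she should retest five top clones per version, mix equal cell numbers, and run RT-qPCR on DNase-treated RNA, replicating with independent transformations.

Her write-up should then identify 2^(−ΔΔCq) as a ratio between high expressers and separately give the share expressing and bulk luciferase activity.

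Because the case for enrichment is modest and not consistent across labs, she should run her frozen pellets alongside, with parental and no-reverse-transcriptase controls, and see which RNA results follow activity.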